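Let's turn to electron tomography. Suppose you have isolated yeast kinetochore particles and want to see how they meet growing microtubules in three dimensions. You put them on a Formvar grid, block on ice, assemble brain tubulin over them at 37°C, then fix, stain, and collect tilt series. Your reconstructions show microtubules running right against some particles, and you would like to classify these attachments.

But what is holding each microtubule there? It could be the Formvar. A film that was blocked cold can still be sticky at 37°C, and even a beautiful tomogram can show you two neighbors that simply landed together.

So you deal with this at the bench. After cold blocking, rinse, and block once more at the temperature of the assay. That means fifteen minutes at 37°C in ten percent goat serum, with protease inhibitors at one to a hundred. Give it a quick rinse, and only then add tubulin. Could you just warm the grid in buffer? No, because any sites that opened up would stay open.

Now, we haven't proved that warming opens sites, and the evidence is mostly qualitative, from a single system. So before you book the microscope, make grids without kinetochores. Leave some unblocked to confirm assembly, block some cold, and block some both cold and warm. That last group should carry hardly any microtubules. Otherwise, extend the warm block and check again. Then ask whether kinetochores make contact more often than similarly sized latex beads treated identically. If they do, start classifying.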